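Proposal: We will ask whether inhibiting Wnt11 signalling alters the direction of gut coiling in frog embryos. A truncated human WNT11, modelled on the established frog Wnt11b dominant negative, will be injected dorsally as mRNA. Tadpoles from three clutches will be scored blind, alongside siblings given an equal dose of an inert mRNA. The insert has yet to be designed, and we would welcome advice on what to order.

Review: Injection damage is the usual objection to a laterality experiment, but the inert mRNA controls for that. My concern is that the reagent takes its design from a different protein. An alignment shows which residues correspond, without showing whether the shortened products will accumulate or work equally well.

If you copy the frog endpoint, just after the conserved cysteine, you get 283 residues of human WNT11. This product accumulates poorly, probably through instability, and inhibits weakly. Mostly normal guts could then persuade you that Wnt11 matters little, when you had scarcely blocked it.

The best cut does not necessarily transfer between orthologs. Stopping 12 residues earlier strengthens the human protein but weakens the frog one. Please order versions ending at 271 and 283, plus neighbours if affordable, with no added terminal residues. Inject equal doses into siblings, with full-length WNT11 and the frog inhibitor as references. Blot for an epitope shared by the human constructs, normalising to a loading control. Score pitx2c as left, right, bilateral or absent, since inhibition increases absence while excess ligand mainly gives bilateral expression. Take forward the construct that accumulates well and raises the absent class, most likely 271.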